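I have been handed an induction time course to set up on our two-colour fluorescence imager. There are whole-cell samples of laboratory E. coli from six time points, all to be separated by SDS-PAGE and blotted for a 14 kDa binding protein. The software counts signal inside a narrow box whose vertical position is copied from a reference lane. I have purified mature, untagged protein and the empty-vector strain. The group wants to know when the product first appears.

Where should I anchor that box? Lysate can slow a small protein, so a box placed by the pure standard could miss real product at every time point. On the first gel, I will mix standard into empty-vector lysate before adding sample buffer, matching the samples' cell equivalents and approximate band intensity. That lane will position the box, which should be empty in unspiked control lysate. I only know of this slowing for CfaB in one gel system, so an adjacent lane of pure protein will show whether ours shifts too.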